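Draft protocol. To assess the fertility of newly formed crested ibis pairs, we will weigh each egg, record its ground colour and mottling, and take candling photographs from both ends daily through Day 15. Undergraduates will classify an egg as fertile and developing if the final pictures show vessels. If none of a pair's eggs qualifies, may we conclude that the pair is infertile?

Comments. An egg qualifies only if a small detail survives passage through a coloured wall, a camera and an untrained eye. Each stage of such a chain can lose information, so real positives tend to be undercounted. Mottling and image quality probably mask vessels here, and some ibis embryos don't show them until about Day 16. A productive pair could be separated for nothing. The draft also confuses infertility with embryo death.

That result wouldn't establish infertility. The air-cell boundary is the better-supported sign of life, though it is unproven as a sole criterion. Revise as follows.

1. Prepare age-matched reference images, and test the students blind on different eggs of known status.
2. In the Day 15 blunt-end picture, score a sharp air-cell border as alive, even without vessels, and a blurred one as dead or infertile. Retake poor pictures.
3. For blurred eggs, go back to Days 4–6. A growing shadow with a distinct edge indicates that the egg was fertile.
4. Record probable infertility only when both that early shadow and the later sharp border are lacking.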